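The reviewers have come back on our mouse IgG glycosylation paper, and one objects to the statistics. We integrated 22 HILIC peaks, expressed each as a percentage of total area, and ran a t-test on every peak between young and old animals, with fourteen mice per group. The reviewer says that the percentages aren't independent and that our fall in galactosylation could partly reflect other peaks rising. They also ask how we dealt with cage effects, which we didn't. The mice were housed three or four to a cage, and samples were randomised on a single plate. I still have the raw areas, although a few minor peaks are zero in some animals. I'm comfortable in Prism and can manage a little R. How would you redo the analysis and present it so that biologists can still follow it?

I'd reanalyse using log-ratios, with cage as the experimental unit. The reviewer is right on both counts, but your randomised plate needs no batch correction.

For the main test, sum each mouse's raw galactosylated areas, divide by the summed agalactosylated areas and take log2. Peaks outside that ratio cannot affect it. In R, load lmerTest and fit lmer(logratio ~ age + (1|cage), data = d), using Kenward-Roger degrees of freedom. Alternatively, a t-test on cage means in Prism is defensible, and useful if the fit is singular. With about four cages per group, expect wider intervals.

For individual peaks, check the zeros in the chromatograms. Merge or drop peaks missing in over about 20% of mice, reporting any absence that tracks age. Replace remaining zeros with 65% of the detection limit, and confirm that omitting those peaks leaves your conclusion intact. Then log the areas and subtract each mouse's mean log area. Fit the same model to these centred log-ratios, with Benjamini-Hochberg correction.

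Keep percentages in the main figure, showing mice coloured by cage, beside the ratio's fold change and 95% confidence interval. Put the individual peak tests in the supplement. If the effect holds, describe it as a shift from galactosylated towards agalactosylated glycans, since these data cannot establish absolute amounts.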